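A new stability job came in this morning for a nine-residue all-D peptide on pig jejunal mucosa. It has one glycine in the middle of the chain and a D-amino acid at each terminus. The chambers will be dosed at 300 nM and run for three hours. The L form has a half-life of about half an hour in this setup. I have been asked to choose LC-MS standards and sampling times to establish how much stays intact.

Checking the two ends settles the plan, and here both are D-residues. An all-D peptide can disappear surprisingly quickly when it ends in unblocked glycine, which has no D form and remains available to brush-border peptidases. In that case I would allow only about twice the L half-life. This peptide's sole glycine is internal, where enzymes that trim the ends have no direct access. There is no reason to apply that factor, and the usual expectation that most will survive is reasonable.

I will prepare my routine curve, from 30 to 400 nM, and sample at dosing and at one, two and three hours. A chamber without tissue will show adsorption losses, and an L-form control will confirm that the mucosa has active peptidases. I will report percent remaining as 100 times each concentration divided by the starting concentration.

Stability findings for D-peptides vary between laboratories, so those hourly samples will serve as my check. The experiment can go ahead on the ordinary protocol.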